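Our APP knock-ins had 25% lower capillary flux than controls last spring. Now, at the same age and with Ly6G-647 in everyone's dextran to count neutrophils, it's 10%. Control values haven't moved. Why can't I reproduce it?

The likeliest reason is that the Ly6G antibody is treating the deficit. In amyloid mice, neutrophils plug a small fraction of capillaries, and anti-Ly6G can release them and raise flow within minutes to an hour. Even a non-depleting labelling dose of about 0.1 mg/kg can raise flow, probably by weakening adhesion. Controls have few plugs and barely respond, so dosing everyone equally doesn't cancel the effect, which matches your pattern. The low-dose effect may not hold in every model or lab, so check it in your mice.

These are the causes I'd consider, in order:

1. The antibody has reduced stalling, which is possible even if you still see some stuck neutrophils. Take it out of the dextran and measure flux first. Repeated doses can also deplete neutrophils, so use untreated mice, or allow about two weeks and check a blood count.
2. This cohort has milder disease. Compare sex balance, zygosity, background and plaque load with last spring's animals. If pathology is lighter, match the groups or image later.
3. The two estimates differ by chance or vessel selection. Calculate confidence intervals with the mouse as the unit, since 25% and 10% can be compatible in small groups. Match depth and diameter, and treat stalled segments the same way in both datasets.

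A general rig or anaesthesia change is less likely with your controls holding steady.

To settle it, take three or four age-matched knock-ins that have never had the antibody, plus controls. Measure flux in 20 to 30 capillaries each and collect stall stacks using dextran alone. Then give your usual Ly6G-647 dose and remeasure the same vessels 30 to 60 minutes later. Give a few other mice of each genotype an isotype control to cover drift, and test whether the Ly6G response differs by genotype. If the deficit starts near 25% and shrinks only with Ly6G, you have your answer. If it starts at 10%, look at the cohort.

For future counts, add Ly6G only after recording flux and stalls, use rhodamine 6G with Hoechst to see leukocytes in vivo, or stain sections for Ly6G afterwards. Report the 10% as the deficit after anti-Ly6G, probably an underestimate of the untreated one. Treat your current neutrophil counts as possible underestimates too, since the label may have dislodged the cells you were counting.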